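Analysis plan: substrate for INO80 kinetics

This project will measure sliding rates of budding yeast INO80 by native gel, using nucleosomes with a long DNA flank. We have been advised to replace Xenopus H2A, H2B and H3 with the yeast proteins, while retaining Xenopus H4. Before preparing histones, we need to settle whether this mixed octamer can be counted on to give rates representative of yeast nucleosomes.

Yes, it can. That combination slides at rates within twofold of fully yeast nucleosomes. All-Xenopus particles, by contrast, are around fifty times slower at 10°C on an 80 bp flank, so the replacement removes by far the larger error. It must cover all three proteins, because yeast H2A–H2B or yeast H3 alone yields only about a sevenfold gain. No pilot comparison is needed for this enzyme. We will prepare the mixed octamer at the outset and use it for every time course, running at 10°C so that the rise can be sampled.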